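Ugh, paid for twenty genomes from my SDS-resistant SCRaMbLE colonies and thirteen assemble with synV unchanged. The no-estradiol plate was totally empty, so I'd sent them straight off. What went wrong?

Most likely the thirteen really are unrearranged, which is unsurprising with stress selection alone. Your empty plate shows that something about induction mattered, but not that Cre acted in each survivor. Recombination kills or slows many cells, favouring escapers such as Cre mutants or, with a daughter-specific promoter, mother cells. Why they grow only after induction is unclear, though SDS killing is sensitive to growth phase and plating density.

For the next round, add a ReSCuES reporter, which Cre flips from Ura+ to Leu+, and select on SDS without leucine. Wash out the estradiol and allow overnight recovery before plating equal numbers of viable cells. Add a solvent-only control and an estradiol-treated empty-vector control, and choose an SDS concentration that just stops both, using the same batch of medium plus leucine. Expect fewer colonies. The reporter records only Cre activity, so retest resistance and run PCR across loxPsym sites before sequencing.

For this batch, check the reads, since that's free. Map them to the parental genome and plot depth along synV and across all chromosomes. Assemblers can collapse duplications, and an extra synV assembles just like a single copy. Look for reads joining the wrong loxPsym neighbours too, especially if short contigs were scaffolded against the reference, which can hide inversions. Call variants elsewhere while you're there.

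Meanwhile, streak all twenty on YPD, pick colonies that have lost the Cre plasmid, and spot tenfold dilutions beside the parent at 1, 1.5 and 2 times your SDS concentration. Include the seven rearranged strains, because their changes could be passengers. Anything that now behaves like the parent was a temporary survivor and can go. Anything still resistant is worth keeping, and if its reads show nothing, try long reads or a backcross to see whether resistance follows synV.

You may already have what you wanted among the other seven, so look for a segment that changed in several distinct clones.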